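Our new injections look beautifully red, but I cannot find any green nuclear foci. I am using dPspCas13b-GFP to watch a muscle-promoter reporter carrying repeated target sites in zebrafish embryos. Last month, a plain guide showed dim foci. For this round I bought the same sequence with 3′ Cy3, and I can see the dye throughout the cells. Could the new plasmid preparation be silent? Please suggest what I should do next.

Calling the reporter silent would mistake a probable labeling failure for absent RNA. Red cells prove only delivery. Your dye sits on the direct repeat that PspCas13b must recognize, where it can abolish labeling. Reorder the guide as 5′-Cy3-spacer-repeat-3′-OH, keeping the repeat entirely unmodified. On the spacer end, Cy3 alone should give better contrast than plain RNA. Support for this diagnosis is limited, so inject the replacement, the 3′-dyed guide and the plain guide into siblings with the same plasmid preparation. Compare their green foci, and check expression by single-molecule FISH.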